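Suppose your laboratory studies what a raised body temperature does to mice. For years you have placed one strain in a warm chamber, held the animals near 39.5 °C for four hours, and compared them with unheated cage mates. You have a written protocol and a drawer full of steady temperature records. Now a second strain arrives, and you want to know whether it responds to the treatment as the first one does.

What you carry over to the new strain is the target body temperature. The number on the dial has to be found again, from below.

At equilibrium, body temperature equals chamber temperature plus a gap, and the gap depends on the strain. C57BL/6J reaches 39.5 °C in a chamber at about 38.5 °C. C58/J gets there at about 33.5 °C, and goes beyond 40 °C if you treat it like C57BL/6J. Trimming one degree is therefore little protection. Nor can you screen by resting temperature, because C58/J is the cooler of the two at rest.

So here is the procedure, whose precautionary limits you should settle with your veterinarian. Put transponders into two or three newcomers and allow three days or more for recovery. Begin several degrees under your customary setting, at around 33.5 °C. Check each mouse every five minutes, relaxing to no more than twenty once it is stable. Wait for the plateau before you touch anything. If it falls short, go up by 0.5–1 °C and wait again. Come down if your hottest mouse approaches 40 °C, and remove and cool it at 40.5 °C or at any sign of distress. Judge success on individual records, all within 39–40 °C for the session, since an average can conceal an overheated animal.

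Hold humidity around 30%, and give heated and unheated mice 0.5 ml of saline at hours zero, two and four. To avoid rebound hypothermia, descend through 32, 28 and 23 °C to room temperature in twenty-minute stages. Delay behavioural tests until temperature is normal and the burst of grooming is over.

Finally, publish the setting for each strain. My figures are subcutaneous values for young, awake males from a single laboratory, so verify them whenever chamber, humidity, sex or age changes.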